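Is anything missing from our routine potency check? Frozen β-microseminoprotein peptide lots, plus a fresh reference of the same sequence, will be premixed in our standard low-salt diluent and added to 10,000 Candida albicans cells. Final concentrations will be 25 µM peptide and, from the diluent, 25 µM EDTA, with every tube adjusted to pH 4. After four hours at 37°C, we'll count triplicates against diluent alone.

Residual acid from synthesis might be expected to shift the pH between lots, but you adjust every tube. Beyond that, any check on stored material can confuse loss of the molecule with inhibition by something clinging to it. For these peptides that is probably trace calcium, which can make a usable lot look inactive in ordinary acidic buffer.

For this to happen, the peptide has to meet the cells with no chelator competing for the metal. Your premixing step already supplies equimolar EDTA, the condition under which stored peptide regains killing. Your control contains the same amount, so any effect on the yeast is accounted for as well.

Run it as written. Divide each lot's colony count by the diluent count, subtract from one, and multiply by 100. Then compare that percent killing with the fresh reference, and report it as potency in your standard diluent.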